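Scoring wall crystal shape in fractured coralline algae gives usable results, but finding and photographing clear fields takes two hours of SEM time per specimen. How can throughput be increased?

The biggest saving usually comes from finding good surfaces before the specimen enters the SEM.

1. Snap several dry pieces along the growth direction and select flat, clean faces under a stereomicroscope. Young tips have fewer borings and less infill.
2. Mount them at equal height with the thallus surface facing the same way, and mark targets on a stub photograph. Load as many specimens as the holder allows.
3. If organic films hide the crystals, try about 1% sodium hypochlorite for 5 to 10 minutes, rinse briefly in water and then ethanol, and dry. Compare with an untreated piece first.
4. If charging slows you down, add a conductive paint track, coat with about 5 nm of platinum and work at 3 to 5 kV.
5. Follow the same tissue, usually the epithallus and meristem, at about 2,000 times, save promising positions, then photograph them at one fixed high magnification. In Lithophyllum, try the hypothallus first (basal or overgrowing a buried conceptacle), since primary plates often look granular elsewhere. This doesn't always hold, so check it on a few specimens and compare scores only within one tissue.
6. Stop at about five scorable walls, switch fragments after ten fruitless minutes, and score offline.

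Trial this on ten specimens you've already scored to confirm that fewer fields give the same answer. Around 30 minutes each is a reasonable target. If searching still dominates, ask your facility about automated overnight tiling of the marked areas.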